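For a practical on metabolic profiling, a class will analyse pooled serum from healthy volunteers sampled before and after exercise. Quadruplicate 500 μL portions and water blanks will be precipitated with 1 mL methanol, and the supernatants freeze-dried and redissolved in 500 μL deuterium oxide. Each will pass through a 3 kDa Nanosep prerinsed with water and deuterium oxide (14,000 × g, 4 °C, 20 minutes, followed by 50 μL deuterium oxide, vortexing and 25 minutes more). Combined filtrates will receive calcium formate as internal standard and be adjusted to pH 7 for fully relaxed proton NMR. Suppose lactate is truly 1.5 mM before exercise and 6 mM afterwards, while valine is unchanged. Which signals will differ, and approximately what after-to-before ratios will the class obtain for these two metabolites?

The lactate methyl doublet near 1.33 ppm and its methine quartet near 4.11 ppm will increase, giving an after-to-before ratio of about 4. The valine methyl doublets near 0.99 and 1.04 ppm will be unchanged, giving a ratio of about 1.

In fully relaxed spectra, signal area per proton is proportional to concentration. Normalising to the formate singlet near 8.45 ppm puts all samples on the same scale, so the lactate ratio is 6/1.5. Serum contains some formate of its own, but tens of micromolar is minor beside a standard added at the usual millimolar level.

Some metabolite will remain in the protein pellet and on the filter, although the deuterium oxide wash reduces the latter loss. This would distort the ratios only if the fraction lost differed between the pools. Both compounds are small, water-soluble and effectively non-volatile under these conditions, and the pools are treated identically, so the losses cancel. For example, 80% recovery would give 1.2 and 4.8 mM lactate, which is still a fourfold rise.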